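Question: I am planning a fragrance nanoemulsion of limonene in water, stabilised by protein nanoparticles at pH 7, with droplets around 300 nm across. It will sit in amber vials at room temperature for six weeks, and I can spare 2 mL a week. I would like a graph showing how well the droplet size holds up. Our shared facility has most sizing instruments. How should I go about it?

Best answer: Be careful with "the droplet size". You have a range of sizes, and you are about to decide how much of that information to keep. Whenever an instrument reads a mixture all at once and the result is reduced to an average, changes in spread can go unseen, because many mixtures give the same value.

The customary choice would be the z-average from dynamic light scattering (DLS). Limonene is slightly water-soluble, so large droplets can grow at the expense of small ones, and that graph might promise more shelf life than you have. With dodecane droplets coated in copolymer nanoparticles, the z-average can look steady for a month as the distribution broadens or even splits in two. Why is unsettled, and whether your system does likewise needs checking.

Since a horizontal z-average plot would not establish stability, use analytical centrifugation, which separates sizes by creaming speed. Run replicates fresh and weekly. Try 1% v/v droplets, 2 mm cells and steps from 500 to 4000 rpm, adjusting as needed. Calculating with limonene's density ignores the protein shell, so use the diameters for relative changes.

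For your graph, overlay the volume-weighted cumulative distributions, and plot their standard deviation beside their mean against time. Count widening beyond replicate scatter, or a new coarse population, as ageing even when the mean hardly shifts.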